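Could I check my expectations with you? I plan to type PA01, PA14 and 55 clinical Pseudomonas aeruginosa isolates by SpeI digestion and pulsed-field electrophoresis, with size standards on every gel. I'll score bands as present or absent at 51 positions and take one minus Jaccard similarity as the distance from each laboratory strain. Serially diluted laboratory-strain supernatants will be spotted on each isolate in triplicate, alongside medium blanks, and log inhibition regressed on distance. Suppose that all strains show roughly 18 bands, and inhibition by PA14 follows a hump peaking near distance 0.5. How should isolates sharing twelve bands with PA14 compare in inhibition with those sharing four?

SpeI cuts rarely, so related strains share more large fragments, and Jaccard similarity divides the shared bands by all bands present in either strain. With 18 each, sharing twelve gives 12/24, a distance of 0.50, while sharing four gives 4/32, a distance of about 0.88. Would another index change the comparison? Dice would give 0.33 and 0.78, but with nearly equal band counts the usual indices all rank isolates by bands shared, so the peak would move along with the same isolates.

Those sharing twelve bands should therefore be more strongly inhibited by PA14, on average. They sit at the top of your hump, while those sharing four lie well down its far side.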